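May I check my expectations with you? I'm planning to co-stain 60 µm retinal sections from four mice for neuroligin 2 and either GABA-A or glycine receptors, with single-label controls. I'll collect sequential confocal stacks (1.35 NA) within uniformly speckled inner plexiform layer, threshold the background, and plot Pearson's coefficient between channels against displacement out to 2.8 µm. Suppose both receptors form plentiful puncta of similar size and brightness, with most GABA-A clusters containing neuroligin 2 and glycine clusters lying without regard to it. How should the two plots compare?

Let's start with what sliding one channel over the other does. At zero displacement, we score true coincidence plus chance overlap. Once we move farther than a punctum's width, only chance remains, and because Pearson's coefficient subtracts the means, chance gives about zero however plentiful the puncta are. Staying inside uniformly speckled neuropil keeps layer boundaries from adding a broad correlation.

Now we can ask what else the preparation does. Fixative masks receptor epitopes and adds autofluorescence, while detergent and antibodies may reach the middle of a 60 µm section poorly. Shared fading with depth could correlate both channels, but it would have to rival the contrast of the puncta. We have bright puncta and thresholded background, so we expect at most a small offset, which would barely change with lateral displacement.

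The labels could also create coincidence through bleed-through or a secondary binding the wrong primary. A false peak would need a visible copy of one pattern in the other channel. Sequential acquisition and the single-label controls cover that well, provided those controls receive both secondaries.

Finally, the mountant, coverslip and oil affect focus and colour registration. We would need a shift approaching a punctum's width to lose the peak, whereas lateral errors with a corrected objective are typically tens of nanometres. That would only lower or nudge it slightly.

So we should draw two clearly different curves. For GABA-A, we get a positive peak at zero that falls towards baseline over roughly 0.5 to 1 µm, set by punctum size and optical blur, and is flat well before 2.8 µm. Its height will be below one because overlap and brightness matching are imperfect. For glycine, we get an essentially flat line near zero. We expect no central dip, because independent clusters still overlap by chance, and a dip would mean that they avoid each other.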